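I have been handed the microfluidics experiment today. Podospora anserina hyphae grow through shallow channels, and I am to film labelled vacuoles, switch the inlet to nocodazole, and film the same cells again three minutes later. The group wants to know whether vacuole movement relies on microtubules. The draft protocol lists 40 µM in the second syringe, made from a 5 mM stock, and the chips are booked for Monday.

I need to know that the tracks actually disappear, or continued movement will tell me nothing. Our 40 µM is a yeast-sized dose. Podospora bundles outlast 175 µM, and immediate clearance takes around 350 µM. Our stock would mean 7% DMSO, so I will make 33 mM and match about 1.1% in controls. I will perfuse tubulin-GFP hyphae with fresh, crystal-free dilutions in roughly twofold steps from 30 to 350 µM, keeping the lowest that clears bundles within three minutes. Reports are sparse and labs disagree, so this on-chip check decides my dose.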